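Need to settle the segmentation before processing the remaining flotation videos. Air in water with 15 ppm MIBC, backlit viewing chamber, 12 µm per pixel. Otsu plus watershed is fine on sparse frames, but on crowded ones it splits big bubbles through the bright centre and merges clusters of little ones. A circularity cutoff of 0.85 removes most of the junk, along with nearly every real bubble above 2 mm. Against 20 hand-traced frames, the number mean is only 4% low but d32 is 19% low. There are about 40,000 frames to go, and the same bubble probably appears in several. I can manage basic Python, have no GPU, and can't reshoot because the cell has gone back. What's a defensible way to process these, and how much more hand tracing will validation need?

I'd keep classical segmentation, fill the bright centres before watershed, and drop the circularity cutoff. Bubbles above 2 mm are often flattened, and d32 weights them heavily, so rejecting them probably explains most of your bias. Check by removing those bubbles from your hand traces and seeing whether d32 falls similarly.

In scikit-image and SciPy, I'd do this:

- Divide by a background image, threshold, and fill holes. Check that gaps inside clusters aren't being filled too.
- Accept objects as single bubbles if they fit an ellipse well and have solidity above roughly 0.95.
- Split only the remainder, using distance-transform watershed with h-maxima markers. If small bubbles still merge, try their bright centres as markers.
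- Calculate equivalent diameter as the cube root of major axis squared times minor axis. Exclude bubbles touching the border and apply Miles-Lantuéjoul weighting, since large ones touch it more often.

Sample frames across each video, spaced by at least the time the slowest bubbles take to cross the view. Repeat appearances mostly add computing time and false precision.

Use your 20 traced frames for tuning, then freeze the settings and trace about 30 fresh ones spanning your conditions, at least half of them crowded. Bootstrap the paired d32 error by whole frame, and add batches of ten if its 95% interval is too wide for a tolerance chosen beforehand, say ±5%. Large bubbles govern that uncertainty, so aim for at least 100 above 2 mm. Report sparse and crowded errors separately, because a bias that grows with crowding can mimic a treatment effect.

If crowded frames still fail, correct the outlines manually on a random subset from each condition, or fine-tune StarDist on your tracings, which is slow but feasible on a CPU. Don't simply discard those frames, as their bubble sizes may differ.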